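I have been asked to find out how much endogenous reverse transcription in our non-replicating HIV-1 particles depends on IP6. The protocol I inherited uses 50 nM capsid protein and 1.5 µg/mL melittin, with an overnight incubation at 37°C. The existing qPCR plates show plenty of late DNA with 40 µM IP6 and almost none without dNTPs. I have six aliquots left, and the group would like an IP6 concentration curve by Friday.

Good yield tells me nucleotides get in, but my curve could still be misleadingly flat. Below about 2.5 µg/mL melittin at this input, late DNA can form without added IP6, perhaps because leftover membrane protects the core. Evidence for that threshold is thin, so I'll check our particles first. I'll bracket 10 µg/mL by testing 1, 2.5, 5, 10 and 20, each with and without 40 µM IP6. Then I'll divide supplemented by unsupplemented late copies and run my curve where that ratio plateaus high and supplemented yield stays strong.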